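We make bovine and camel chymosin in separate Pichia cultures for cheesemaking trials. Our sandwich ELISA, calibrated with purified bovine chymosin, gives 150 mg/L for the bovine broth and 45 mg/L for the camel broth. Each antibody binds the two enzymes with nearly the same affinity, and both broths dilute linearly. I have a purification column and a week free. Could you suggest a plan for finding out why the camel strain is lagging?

First purify a little of each chymosin from your own broths, so that each enzyme can be read against itself. Measure both stocks by A280, using their respective extinction coefficients.

Your affinity measurements tested each antibody alone, whereas the detector has to bind enzyme that is already captured. Related proteins can respond about fourfold differently at that stage, possibly because capture alters the distant detection epitope. That could cover your whole gap, and a constant bias would leave dilution linearity intact. The evidence is too limited to predict its size or direction for chymosin, so measure it.

Dilute both stocks in chymosin-free broth on one plate, fit four-parameter logistic curves and check parallelism. Calculate r = apparent camel concentration on the bovine curve / known camel concentration. If r is constant across dilutions, your camel titre is 45 / r mg/L. Otherwise, reassay against the camel standard. Confirm recovery of known additions at about five levels over several days.

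If purification stalls, compare the broths by stained-gel densitometry. Troubleshoot the strain only if the gap remains.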